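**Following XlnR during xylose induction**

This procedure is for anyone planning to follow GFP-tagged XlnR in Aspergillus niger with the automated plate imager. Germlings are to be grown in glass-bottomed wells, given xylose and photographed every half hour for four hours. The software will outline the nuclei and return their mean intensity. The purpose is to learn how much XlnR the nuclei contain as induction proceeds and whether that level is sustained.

The imager cannot tell a whole fusion from a detached tag. In sophorose-induced Trichoderma reesei germlings, the related activator XYR1 appears increasingly as GFP-sized fragments in non-denaturing extracts, while nuclei are reportedly bright. A CRE1 fusion in that fungus stays largely whole on glucose. Neither predicts how XlnR will behave, so test it as follows.

1. **Grow enough cells for protein under the imaging conditions.** The blot must describe the same stage of induction as the pictures.
2. **Image and harvest at an early and a late time, and snap-freeze the cells.** A fusion that is whole at the start may be fragmented later. Bright nuclei in a dark cytoplasm are no reason to skip this, since that pattern does not prove integrity.
3. **Divide each harvest between the standard extraction and immediate lysis in TCA or hot SDS.** Rapid denaturation gives proteases little chance to act, so the comparison exposes damage caused by extraction. This step determines whether a weak band can be believed.
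4. **Load both preparations on one gel at 20 µg of total protein per lane, and blot with anti-GFP.** The gel must separate the fusion from 27 kDa GFP so that each can be judged.
5. **Include three controls.** An untagged strain identifies background bands. A strain expressing only GFP from a strong constitutive promoter, loaded at 0.35 µg of total protein, locates the free tag. A stable fusion detects general degradation, although it may stay whole while a fragile one breaks.
6. **Choose the readout from the denatured lanes, because they are the least exposed to handling damage.** When both times show mostly full-length protein, accept the imager's values as a proxy for nuclear XlnR, and replace the standard extraction if it generates fragments. When fragments remain prominent, record those values as GFP signal and report whole-cell XlnR from the denatured full-length band.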